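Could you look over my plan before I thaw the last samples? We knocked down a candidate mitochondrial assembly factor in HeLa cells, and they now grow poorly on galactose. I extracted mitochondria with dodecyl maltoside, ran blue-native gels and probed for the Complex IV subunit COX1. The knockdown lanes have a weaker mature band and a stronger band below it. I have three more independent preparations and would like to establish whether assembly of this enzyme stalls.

Blue-native gels move proteins by coating them with Coomassie G-250, and that dye can detach the F1 portion of ATP synthase from Fo. The released piece resembles an assembly intermediate, which is why ATP synthase assembly calls for high-resolution clear-native PAGE. Your antibody, however, detects Complex IV, for which blue-native immunoblotting is suitable. Carry on with the gels you are using.

1. Extract the remaining knockdown preparations and their controls at the same ratio of detergent to protein, keeping everything cold.
2. Load equal amounts of protein, with each knockdown beside its control.
3. Probe for COX1, and use the Complex II subunit SDHA to check loading, provided the knockdown leaves it unchanged.
4. Measure the mature and lower bands on unsaturated exposures, and compare them across preparations.

If the mature enzyme consistently falls while the smaller species accumulates, you can reasonably read that as impaired Complex IV assembly. To tie the defect to your candidate, express a knockdown-resistant copy and see whether the normal pattern returns.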